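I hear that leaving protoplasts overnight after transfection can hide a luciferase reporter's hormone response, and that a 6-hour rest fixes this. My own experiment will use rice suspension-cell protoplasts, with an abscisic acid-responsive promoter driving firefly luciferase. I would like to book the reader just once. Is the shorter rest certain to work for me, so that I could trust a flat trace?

Divide one transfected batch among rests of 6 hours, 8 hours and overnight before you trust any flat trace. Six hours is the right starting point, but it is not guaranteed in rice or with abscisic acid.

The effect is established for the cytokinin reporter ARR5p::LUCm3 in PEG-transfected protoplasts from one dark-grown Arabidopsis culture. There, waiting overnight gives more light while erasing most of the induction over background, and a 6-hour rest does give a clearer response. Other promoters may need a little longer.

Transfect in the morning. When each portion finishes resting, supply 200 µM D-luciferin, record an hour of baseline, and add hormone or mock to at least four wells each. Keep the reader settings and recording length identical. From the areas under the post-treatment curves, calculate both the treated-to-mock ratio and the difference, and weigh them against the scatter among replicates. Should every portion stay flat, qPCR of a native abscisic acid-inducible gene will show whether the cells responded.

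Book the reader for both days, and adopt the rest that separates hormone from mock most clearly.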